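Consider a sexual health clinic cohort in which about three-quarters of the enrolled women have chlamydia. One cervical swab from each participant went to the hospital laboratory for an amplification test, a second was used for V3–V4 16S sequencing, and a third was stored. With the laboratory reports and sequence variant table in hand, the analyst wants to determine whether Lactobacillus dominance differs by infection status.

Find every test-negative woman with chlamydial reads, run replicate Chlamydia trachomatis qPCR on a separate extraction of her stored swab, and relabel her as infected if it confirms. The reason follows from how the negative group forms.

An infected woman enters that group whenever her diagnostic fails, for instance because that swab gathered too little. The relevant quantity is therefore clinical sensitivity, Se, which includes sampling failures that a detection limit ignores. At prevalence p, this route contributes p(1−Se). Uninfected women contribute (1−p)Sp, where Sp is specificity. Dividing gives:

P(infected | negative) = p(1−Se)/[p(1−Se)+(1−p)Sp].

For p = 0.75, Se = 0.95 and Sp near 1, this is 0.0375/0.2875, or about 13%. The sequencing swab gets a fresh chance at these infections, so they can supply most of the discordant libraries. At p = 0.05, the answer is only 0.3%, and contamination becomes a leading explanation.

How often such women confirm is not well established. Check by including blanks and women with neither reads nor a positive test, and keep the initial labels for a sensitivity analysis.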